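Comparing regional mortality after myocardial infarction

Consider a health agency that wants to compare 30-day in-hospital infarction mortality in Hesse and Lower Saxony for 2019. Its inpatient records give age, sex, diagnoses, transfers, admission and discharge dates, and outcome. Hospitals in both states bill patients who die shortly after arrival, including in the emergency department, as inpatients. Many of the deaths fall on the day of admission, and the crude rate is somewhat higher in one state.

A hasty result that excluded same-day stays would understate mortality and discard perhaps a quarter of the deaths, including some that reflect early care. Such exclusion is useful when one system bills arrival deaths as inpatient stays and another bills them as outpatient visits, as can happen between Germany and the United States. The more complete system then looks worse, and the analyst must either add the missing emergency deaths to numerator and denominator or remove same-day stays everywhere.

Here, both states bill these patients as inpatients. Their early deaths are already counted alike, so the conventional calculation is appropriate.

1. Select inpatient cases with a principal diagnosis of acute myocardial infarction, using the same codes and age limits in both states. Keep same-day stays, and call the total N.
2. Apply one transfer rule to both states. Retain transfers for the main analysis and examine their exclusion separately, since a transferred patient can generate two records.
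3. Count D, the deaths in hospital within 30 days of admission, and calculate D/N for each state.
4. Calculate that rate within each age and sex group. Multiply each group's rate by its share of a common standard population, such as the pooled cases, and sum the products.
5. Divide one state's standardized rate by the other's. Report both rates and their ratio with confidence intervals.
6. Repeat within ST-elevation infarction, because the states may treat different mixtures of infarction types.

The agency can report this ratio as its main result, with no correction for early deaths. If the crude difference disappears on standardization, age and sex are enough to account for it. If it persists, it describes a difference in recorded hospital mortality. It does not establish a difference in care quality, because severity, coding, length of stay and deaths before reaching hospital may also vary between the states.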